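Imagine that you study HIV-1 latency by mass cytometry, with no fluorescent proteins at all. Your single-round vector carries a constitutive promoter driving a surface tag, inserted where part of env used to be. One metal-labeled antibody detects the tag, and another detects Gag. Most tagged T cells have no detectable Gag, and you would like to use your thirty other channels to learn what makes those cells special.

Those cells may be perfectly ordinary. Your cassette sits between the tat/rev coding exons, where it can starve the provirus of Tat and Rev. Gag needs both, whichever instrument detects it. Move the cassette downstream of the second exons, even though that costs you Nef. Then compare the two vectors at equal percentages of tagged cells, because a larger inoculum lowers apparent latency by itself. Not every lab sees this placement effect, so measure tat/rev RNA against the parent vector before you interpret those thirty channels.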